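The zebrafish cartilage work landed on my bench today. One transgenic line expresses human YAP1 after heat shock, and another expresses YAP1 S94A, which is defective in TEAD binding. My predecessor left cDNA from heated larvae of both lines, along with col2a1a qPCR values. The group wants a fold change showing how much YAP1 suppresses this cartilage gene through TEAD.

A gap between these lines won't tell me which one moved. TEAD-binding-defective YAP1 and WWTR1 can push T antigen up in virus-positive Merkel carcinoma cells, where wild-type pushes it down. Fish may differ, but a similar rise would inflate my fold change.

I'll rerun with matched heat-shock GFP fish and unheated siblings for every line. I'll calculate log2(heated/unheated), subtract GFP's value from each construct's, and test both differences two-sided. Wild-type against GFP gives the suppression, and a flat or rising S94A supports a need for TEAD.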